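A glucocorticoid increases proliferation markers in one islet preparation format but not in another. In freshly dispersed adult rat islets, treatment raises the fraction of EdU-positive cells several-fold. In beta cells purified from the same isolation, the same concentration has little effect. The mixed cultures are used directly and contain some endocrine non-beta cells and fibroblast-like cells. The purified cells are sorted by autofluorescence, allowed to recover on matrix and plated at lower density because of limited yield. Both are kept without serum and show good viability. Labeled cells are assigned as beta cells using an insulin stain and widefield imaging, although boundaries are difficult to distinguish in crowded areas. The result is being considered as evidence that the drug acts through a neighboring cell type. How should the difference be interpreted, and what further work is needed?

The difference does not yet show a neighbor effect. The purified cells are also older, sparser and sorted, and I would check the recovery delay first. Without serum, purified adult rat beta cells can lose their glucocorticoid response by about day 6 despite good viability, so a negative result is inconclusive if dosing began after day 3. Labeled non-beta nuclei could also be misassigned in crowded areas.

Start by rescoring mixed cultures with confocal imaging, a nuclear marker such as Nkx6.1, and vimentin for fibroblasts. If the effect survives, treat both formats from one isolation on day 1 and after the usual recovery, since mixed cultures may not share that window. Match matrix, density, exposure and labeling time, with vehicle controls for each start. Use smaller wells to stretch the yield, and include mixed cells passed through the sorter.

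If purified cells now respond, neighbors are unnecessary. Otherwise, add back non-beta cells or their conditioned medium from day 1, controlling for drug carryover. Rescue would support a neighbor contribution, while cell-specific glucocorticoid receptor knockdown would identify the drug's target cell.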